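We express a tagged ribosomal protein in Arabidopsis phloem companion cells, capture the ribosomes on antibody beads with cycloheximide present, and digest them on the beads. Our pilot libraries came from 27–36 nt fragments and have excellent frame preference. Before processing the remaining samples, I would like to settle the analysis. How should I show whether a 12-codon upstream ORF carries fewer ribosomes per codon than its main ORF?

A ratio taken straight from your pilot would probably make the upstream ORF look too empty, though perhaps not by much. However ribosomes are captured, your cut loses the 21–25 nt vacant-A-site footprints, which cycloheximide does not eliminate. They can cluster near start codons, and one lab's evidence extends this to stops and leaders.

Take 20–38 nt from the remaining samples. Check the short reads for periodicity, then calculate your per-codon ratio from long reads alone and from both classes together. The difference estimates your bias, which needs checking because reports from different groups conflict.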